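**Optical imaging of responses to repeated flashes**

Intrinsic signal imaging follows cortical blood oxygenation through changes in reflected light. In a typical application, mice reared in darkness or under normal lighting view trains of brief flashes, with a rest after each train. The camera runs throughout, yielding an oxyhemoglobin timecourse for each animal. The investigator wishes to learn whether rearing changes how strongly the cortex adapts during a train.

Such a trace is approximately a sum of overlapping flash responses, each a rise that may end in an undershoot. These negative tails accumulate, lowering the plateau while largely sparing the onset. Equally adapting animals can therefore show unequal declines.

Measure three amplitudes against a settled baseline: onset, plateau and post-train offset. Then repeat the plateau comparison in offset-matched animals, and regress plateau on rearing, onset and offset. When onsets agree and the higher plateau accompanies a shallower undershoot, the decline alone cannot establish altered adaptation. Neither does a gap lost on adjustment exclude it.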